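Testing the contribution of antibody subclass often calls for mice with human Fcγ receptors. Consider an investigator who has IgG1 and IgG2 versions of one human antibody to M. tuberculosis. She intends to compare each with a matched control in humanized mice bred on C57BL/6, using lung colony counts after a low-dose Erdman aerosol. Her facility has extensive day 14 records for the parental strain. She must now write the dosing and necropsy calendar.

Set the necropsy near day 21. A common genetic background does not guarantee a common course of infection: untreated humanized mice may hold fewer lung bacteria than the parental strain at day 14, although burdens are broadly alike by day 28. Because protection is measured downward from the control count, an early harvest can conceal both efficacy and differences between subclasses.

Next, cover the longer interval. Administer 50 μg of antibody intraperitoneally on the day before challenge and repeat it ten days after challenge. Mouse responses to human IgG generally become apparent at four to five weeks, after this experiment ends.

For 80% power, allow roughly 16 × (SD/difference)² animals per group, taking the SD from humanized mice. An SD of 0.4 log10 and a target difference of 0.5 log10 call for eleven. At analysis, verify that controls exceed the detection limit by comfortably more than the target difference.

Three weeks is a working default drawn from one laboratory's experience. It can be checked by infecting untreated mice of both strains together and sampling at two, three and four weeks. Other engineered lines require their own time course.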